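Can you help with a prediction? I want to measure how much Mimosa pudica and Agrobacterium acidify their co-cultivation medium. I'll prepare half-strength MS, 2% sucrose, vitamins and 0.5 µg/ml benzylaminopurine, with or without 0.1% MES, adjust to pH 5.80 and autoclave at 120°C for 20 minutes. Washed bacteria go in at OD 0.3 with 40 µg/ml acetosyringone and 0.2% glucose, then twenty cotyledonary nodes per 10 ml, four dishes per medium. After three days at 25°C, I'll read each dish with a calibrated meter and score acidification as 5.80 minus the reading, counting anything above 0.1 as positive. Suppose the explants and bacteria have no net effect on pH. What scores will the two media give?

Your 5.80 is measured before autoclaving, so it isn't necessarily the pH at which co-cultivation starts. Half-strength MS has very little buffering, with only about 0.6 mM phosphate, and heating it with sucrose commonly lowers the pH through sugar breakdown and reactions among the salts. A drop of roughly 0.2 to 0.5 units is typical, which is well above your 0.1 threshold.

The two media won't share that shift equally. MES at 0.1% is about 5 mM, and with a pKa near 6.1 it will absorb most of the small amount of acid produced.

With no net contribution from the explants or bacteria, I'd therefore expect the unbuffered dishes to read roughly 5.3 to 5.6, scoring about 0.2 to 0.5 and counting as positive. The MES dishes should read roughly 5.7 to 5.8, scoring about 0 to 0.1 and probably counting as negative. The exact values depend on your autoclave and batch. It would look as though the cultures had acidified the medium and MES had prevented it, and the four replicates would agree because they share the same offset.

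Measure each medium after autoclaving, cooling and adding the supplements. Also incubate dishes of each complete medium without explants or bacteria for the same three days, and score acidification as the matching blank's pH minus the culture's pH. Under your supposition, both media will then score about zero.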